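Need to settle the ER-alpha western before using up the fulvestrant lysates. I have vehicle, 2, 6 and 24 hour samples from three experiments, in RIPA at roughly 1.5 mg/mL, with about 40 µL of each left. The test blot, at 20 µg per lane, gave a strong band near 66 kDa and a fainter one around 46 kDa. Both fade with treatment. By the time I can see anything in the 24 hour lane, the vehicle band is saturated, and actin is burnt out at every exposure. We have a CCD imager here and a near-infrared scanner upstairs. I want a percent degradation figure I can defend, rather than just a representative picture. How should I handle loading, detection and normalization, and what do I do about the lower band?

Use the near-infrared scanner, load less, and normalize to total protein instead of actin. Fluorescence should keep vehicle and 24 hour bands measurable in one scan.

- You have about 60 µg per sample, so first run pooled vehicle at 10, 5, 2.5, 1.25, 0.6 and 0.3 µg, alongside 10 µg of a 24 hour sample. Choose the highest load that is linear for both stain and antibody.
- Run each experiment together at that load, probably 5 to 10 µg, in duplicate, with a short vehicle dilution series.
- Use low-fluorescence PVDF, image a total protein stain before blocking, and detect with an 800 nm secondary, checking for saturated pixels.
- Divide background-subtracted 66 kDa signal by lane protein. Percent loss is 100 × (1 − treated/vehicle) within each experiment. Report all three values with mean and SD.

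If 24 hours falls below your lowest reliable standard, report a bound, such as greater than 90% loss. The CCD also works with unsaturated exposures and the same standards.

Quantify the lower band separately. It could be ERα46 or a proteolytic fragment, and fading fits either. ERα46 lacks the N-terminus, so check your antibody's epitope, though C-terminal recognition alone won't prove identity.

Strictly, you're measuring protein loss, and if vehicle was harvested only once, state that time point.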